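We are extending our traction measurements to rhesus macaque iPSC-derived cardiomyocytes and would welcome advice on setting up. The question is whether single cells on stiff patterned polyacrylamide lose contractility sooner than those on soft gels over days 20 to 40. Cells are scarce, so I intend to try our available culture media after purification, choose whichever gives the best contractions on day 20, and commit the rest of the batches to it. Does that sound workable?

A winner picked on day 20 could be the worse medium by day 40. Human cardiomyocytes returned to glucose initially pull harder, but tend to deteriorate and die sooner than those left on lactate, especially on stiff gels. Your feed could thus exaggerate the very decline you want to measure.

Make uninterrupted lactate your leading candidate. Prepare glucose-free RPMI 1640 with 4 mM sodium DL-lactate, glutamine and B27 including insulin. Purify in it for about four days, then keep using it without a glucose interval. At replating, include 5 µM Y-27632 and 5% KnockOut Serum Replacement for the first 24 hours. Refresh the medium at two-day intervals.

Findings are inconsistent even for human cells, and macaque tolerance and timing need checking. Spend your pilot on lactate versus glucose at both stiffnesses, revisiting the same paced cells on days 20, 30 and 40. Mark at least three times as many as you need, and more on stiff gels. Choose by the fraction retained and each cell's final force divided by its initial force.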